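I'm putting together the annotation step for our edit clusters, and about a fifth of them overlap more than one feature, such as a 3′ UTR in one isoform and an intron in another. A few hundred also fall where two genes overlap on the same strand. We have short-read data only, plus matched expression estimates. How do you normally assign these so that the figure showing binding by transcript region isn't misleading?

I'd filter the annotation to expressed isoforms, give each cluster one label by a fixed priority, and show how much of each category was ambiguous. Short reads usually can't tell you which isoform was edited, so the aim is a transparent rule.

Start with the GENCODE or Ensembl release used for quantification, keeping transcripts above about 1 TPM that contribute at least 10% of their gene's expression. Drop retained-intron and nonsense-mediated decay models unless they are well expressed. Intersect by strand using the edited positions themselves, since cluster edges are rather arbitrary, and let the majority of sites decide when a cluster spans a boundary.

For remaining conflicts, use CDS, then 3′ UTR, 5′ UTR, noncoding exon and intron. Putting exons first is sensible for poly(A) or whole-cell libraries, where most reads come from mature RNA. For nuclear RNA or a splicing factor, check whether local coverage looks exonic or intronic before trusting that order. Also rescue snoRNAs and other small RNAs, which can otherwise be counted as their host introns.

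Where genes overlap on the same strand, assign the cluster to the one with an expressed exon there. If both qualify, choose one only when it dominates, say by fivefold to tenfold. Otherwise, keep both names and flag it. It can still count once in the figure if both give the same region, but leave it out of gene-level analyses.

Plot the percentage of clusters per region, with the priority-assigned portion shaded. Beside it, show a background of cytidines (or adenosines for an A-to-I editor) that pass the same coverage filter, annotated identically. This matters because 3′ UTRs are long, well covered and, for APOBEC1, rich in favourable sequence contexts.

Finally, repeat with only unambiguous clusters, and again with each gene's dominant isoform. If the pattern holds, say so in the legend. If it shifts, split the conflicting clusters fractionally by isoform abundance or give them their own category.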